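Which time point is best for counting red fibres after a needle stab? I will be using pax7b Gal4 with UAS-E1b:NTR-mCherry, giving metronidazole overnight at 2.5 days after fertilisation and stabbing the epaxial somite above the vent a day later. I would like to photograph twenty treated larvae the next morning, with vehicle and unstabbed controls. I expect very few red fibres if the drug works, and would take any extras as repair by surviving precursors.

Score at two days, but photograph the same somites along the way, because those extras may have nothing to do with survivors. In this preparation, stabbing ablated muscle makes fibres go red quickly and then fade. You will miss it in both controls, since it takes the drug and the wound together. The number affected and the time they take to fade are unknown, so just postponing your one photograph is no guarantee. With so little real contribution left, a few can skew your answer.

House the larvae individually and take 3D stacks at unchanged settings before the stab, around two hours after it, and on each of the next two days. Set aside fibres that were red to begin with. A fibre qualifies when it picks up colour after the first few hours and keeps it, with your vehicle fish as the guide to timing. For survival, count intact red mononucleate cells against vehicle.

Show your numbers with and without the early faders, list those separately, and use only the new, lasting fibres as your estimate of precursor contribution.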